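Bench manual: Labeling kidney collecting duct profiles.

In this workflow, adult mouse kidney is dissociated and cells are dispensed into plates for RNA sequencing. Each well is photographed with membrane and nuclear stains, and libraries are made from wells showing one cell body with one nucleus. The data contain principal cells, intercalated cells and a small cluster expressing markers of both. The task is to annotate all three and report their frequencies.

Most people would begin by labeling the clusters from their markers, and here that is correct. Mixed profiles need testing as attached pairs when epithelial cells enter droplets unseen, since junctions can outlast digestion and sorting. These libraries came from wells already shown to contain one cell, so ordinary annotation can proceed.

1. Apply the usual filters for depth, mitochondrial reads and background RNA, because poor libraries distort marker patterns.
2. Normalize, score cell cycle and inspect clusters by plate and mouse, so that batch or proliferation does not determine a label.
3. Assign principal cells using Aqp2 and intercalated cells using Foxi1 and Atp6v1b1, because these are established markers.
4. Keep the third cluster and label it as co-expressing both programs, since that describes what was measured.
5. Run differential expression against the other two groups to characterize it.
6. Report frequencies among recovered cells for each mouse, because animals are the replicates.
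7. Reserve claims about ancestry for lineage tracing, since expression alone cannot show where a cell came from.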